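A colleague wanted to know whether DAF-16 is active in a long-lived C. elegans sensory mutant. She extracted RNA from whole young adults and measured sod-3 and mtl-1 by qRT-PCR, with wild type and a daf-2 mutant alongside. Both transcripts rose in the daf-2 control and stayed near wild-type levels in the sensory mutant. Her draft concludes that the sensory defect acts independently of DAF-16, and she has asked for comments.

Both reporters are induced targets borrowed from daf-2 mutants, while the animal under test is a sensory mutant. Young adult daf-10 mutants induce neither gene, although their longevity largely requires daf-16. They show only a small part of the daf-2 signature, mostly as lowered DAF-16-repressed genes. Her control shows that the assay works, but her conclusion needs the following work.

1. Measure the repressed targets dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. This addition matters most, and the assay should resolve falls of about two- to fivefold. Add sodh-1 as a less certain induced candidate, and retain the original reporters for comparison.
2. Use several reference genes and at least three biological replicates. Calculate log2 fold change as −ΔΔCt and average each direction separately. Repressed targets falling together are consistent with activation despite flat reporters.
3. Resolve the cause genetically. Many of these genes respond to pathogens, and several need DAF-12 for repression, so keep them in the panel and control for both. On identical bacteria, measure the sensory mutation's effect in wild-type, daf-16 null and daf-12 null backgrounds, comparing each double with its single null. A DAF-16-dependent change must shrink without daf-16 and give a significant interaction in a two-way ANOVA on ΔCt.
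4. If the panel is flat or the mutant is uncharacterized, profile genome-wide. Test raised and lowered genes separately against several DAF-16 target lists, plus DAF-12 and pathogen-response lists, by hypergeometric test. Chance overlap is nK/N for n changed genes, K targets and N measured genes. Confirm new markers by qRT-PCR.
5. Test whether removing daf-16 or daf-12 suppresses the longevity, since expression does not establish function.

The panel rests mainly on one daf-10 allele at one age, so she must revalidate it in her strain. Whole-worm RNA also cannot exclude induction confined to one tissue.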